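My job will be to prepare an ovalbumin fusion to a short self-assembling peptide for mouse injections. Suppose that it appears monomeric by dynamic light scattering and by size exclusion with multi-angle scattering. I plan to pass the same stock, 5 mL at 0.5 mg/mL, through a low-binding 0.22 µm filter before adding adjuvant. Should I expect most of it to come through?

I'm relying on an all-or-nothing label, and such labels can hide weak or unusual members of the other class. That causes trouble when the hidden behaviour affects the outcome. It would if I were predicting titers, since an apparently monomeric fusion can be far more immunogenic than unfused antigen, perhaps through fleeting oligomers.

This one might form such oligomers too. But they would be far smaller than a 220 nm pore, and any substantial amount of material large enough to be caught would dominate the dynamic light scattering. Whatever assembles later in tissue cannot affect filtration.

Either way, I expect good recovery, apart from ordinary hold-up. I'll filter as usual.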